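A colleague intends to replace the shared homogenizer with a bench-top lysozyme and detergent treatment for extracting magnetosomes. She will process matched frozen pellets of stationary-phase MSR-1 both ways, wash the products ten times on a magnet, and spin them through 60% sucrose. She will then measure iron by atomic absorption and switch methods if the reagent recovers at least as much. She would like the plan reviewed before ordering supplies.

The decision rule is the weak point. Enzymatic treatment that opens about nine cells in ten does give the higher iron reading, but it also leaves whole cells that survive this entire cleanup. Atomic absorption scores their contents as product. Whether they account for the whole excess is unsettled.

I recommend keeping the homogenizer. One pass at 10 kpsi, with 10% (w/v) cells in 50 mM HEPES, 5 mM EDTA, pH 7.4, at 4°C, avoids the carryover visible in electron micrographs.

To make a case for switching, she needs cell counts from both products. She should disperse them, count under phase contrast together with DNA staining, and validate the counting with a known addition of cells. Each count, multiplied by the starting culture's iron per cell, gives a ceiling on the iron still inside bacteria. Subtracting 10% for incomplete lysis is no substitute, because percent lysis does not say what reaches the final tube.

She can accept the iron values as measured if that ceiling falls well short of the gap. If it covers much of the gap, or aggregates could be hiding cells, she should re-extract with the homogenizer.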